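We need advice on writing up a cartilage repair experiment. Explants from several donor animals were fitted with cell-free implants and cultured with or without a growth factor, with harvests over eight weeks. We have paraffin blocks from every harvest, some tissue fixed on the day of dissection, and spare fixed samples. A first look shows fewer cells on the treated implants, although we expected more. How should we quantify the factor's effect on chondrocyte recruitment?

Above all, read the cartilage surface and the implant together in every section. Cultured cartilage gradually loses its thin covering, the lamina splendens, and chondrocytes appear to escape from the loosened matrix. A protective factor may thus lower counts while decaying controls look successful.

1. Use the dissection-day tissue as your baseline for preparation damage. Cut all blocks vertically, including the articular surface, and blind the scorer.

2. Grade that surface along its full length. Give 0 if it is smooth, 1 if the lamina splendens is gone, 2 if superficial erosion is moderate and 3 if the surface is completely lost. Do not substitute proteoglycan or collagen II staining, which can remain intense despite delamination.

3. On the same section, score implant cells as 0 for none, 1 for one to four, 2 for five to nineteen and 3 for a confluent layer. Retain raw counts for cases in between, and record outgrowth on the cartilage.

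4. Tally interior cells separately. Chondrocytes measure 10–20 µm, so expect an empty center if the pores are only 2–5 µm.

5. Summarize each explant once and plot both scores by treatment and time. Compare counts at similar grades and times, and also unadjusted, because treatment can change erosion. With little overlap in grades, attraction and release are inseparable.

6. Interpret the pair. More cells with more erosion points to release. Fewer cells with smoother cartilage points to protection, with attraction still possible. More cells with equal or less erosion better supports recruitment, allowing for proliferation.

7. Examine spare samples by scanning electron microscopy for peeling and emerging cells. Stain for collagen I before claiming repair, since emigrated cells can turn fibroblast-like.

The evidence is correlational, the matching is unvalidated, and other groups' findings are inconsistent, so estimate the relationship across your donors. It may not extend to seeded scaffolds or living joints.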